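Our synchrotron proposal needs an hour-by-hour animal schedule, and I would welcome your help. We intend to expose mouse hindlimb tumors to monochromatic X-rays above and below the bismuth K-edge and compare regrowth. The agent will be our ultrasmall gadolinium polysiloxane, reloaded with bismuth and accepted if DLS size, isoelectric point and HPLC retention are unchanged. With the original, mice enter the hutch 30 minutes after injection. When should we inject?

Most people would count back 30 minutes from each exposure, trusting the acceptance tests. However, bismuth-exchanged polysiloxane can pass all three and still linger in mouse blood, staying in subcutaneous tumors for a day when its parent is gone within hours. Your beam could arrive while plenty of metal is circulating through the normal leg, amplifying dose there too.

Settle the timing at home, using the batch that will travel.

1. Dose tumor-bearing mice intravenously with equal masses of original or reloaded material, leaving some uninjected.
2. Sample three per formulation at each of 1, 4 and 24 hours and 7 days, taking blood, tumor, major organs and adjacent muscle.
3. Microwave-digest the weighed samples in 69% nitric acid and assay both metals by ICP-MS.
4. Look for the time when blood has cleared but tumor remains high. Should this batch leave tumor quickly, use its uptake peak instead.

Draft the proposal with injections 24 hours before exposure, then substitute the measured interval and use it at both beam energies.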